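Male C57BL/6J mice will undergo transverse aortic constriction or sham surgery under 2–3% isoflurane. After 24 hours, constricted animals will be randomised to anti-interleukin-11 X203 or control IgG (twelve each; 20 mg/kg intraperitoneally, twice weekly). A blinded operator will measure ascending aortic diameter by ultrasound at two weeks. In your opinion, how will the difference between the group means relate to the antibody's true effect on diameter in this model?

Ultrasound measurement of aortic diameter was developed on large human vessels and relies on distinct walls, adequate resolution and a reproducible imaging plane. The mouse ascending aorta is only about 1.5 mm across, but a high-frequency probe resolves roughly 0.05 mm, against dilation of roughly several tenths of a millimetre after constriction. The segment lies upstream of the ligature and remains accessible. Measurement at a fixed landmark and cardiac phase should therefore serve both arms equally well.

Constriction severity varies between mice, and unequal pressure overload could mimic or mask an effect. However, allocation follows surgery, so band tightness cannot systematically favour either treatment. With twelve per arm, chance imbalance has a standard deviation of about 0.4 times the between-animal spread, and the ordinary confidence interval already includes its effect.

Selective deaths could bias the survivors' means, but this would require several losses related to both treatment and diameter. Perioperative deaths largely precede randomisation, and losses over the next two weeks are usually few.

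The difference between group means should thus be an approximately unbiased estimate of X203's true effect on diameter at two weeks, departing from it in either direction through ordinary sampling and measurement error.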